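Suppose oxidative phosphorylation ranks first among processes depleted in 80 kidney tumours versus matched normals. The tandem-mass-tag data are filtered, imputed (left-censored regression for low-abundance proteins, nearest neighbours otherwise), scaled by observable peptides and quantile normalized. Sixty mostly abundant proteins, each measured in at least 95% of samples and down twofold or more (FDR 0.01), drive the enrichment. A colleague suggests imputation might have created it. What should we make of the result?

The signal starts as mitochondrial protein in tissue. Extraction can leave membrane subunits behind, but recovery would have to be about twofold worse specifically in tumours to explain this result, which is unlikely with common processing. After digestion and labelling, co-isolated peptides generally shrink reporter differences.

Weak signals may then go missing and be imputed. For these sixty proteins, that affects at most eight of 160 values each. Even if all eight fell in tumours, each would have to be imputed roughly a thousandfold too low to create a twofold average drop on the log scale. Imputation could reorder pathways built on sparse proteins, but has almost no leverage on these.

Peptide-count scaling cancels within each protein, and quantile normalization is unlikely to push one functional group down so far, although it makes the final values relative.

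The depletion should be accepted: oxidative phosphorylation proteins make up substantially less of the proteome in these tumours than in matched kidney. That fits the replacement of mitochondria-rich tubules by tumour tissue, though it does not directly measure respiration. Repeating the contrast on observed values alone should give the colleague nearly identical fold changes.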